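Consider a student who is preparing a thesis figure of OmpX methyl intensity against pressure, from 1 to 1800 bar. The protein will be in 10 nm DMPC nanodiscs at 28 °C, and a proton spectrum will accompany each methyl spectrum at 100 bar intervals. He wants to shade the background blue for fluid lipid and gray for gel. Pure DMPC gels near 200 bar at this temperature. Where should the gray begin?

The shading should follow the lipid signals of his own sample. OmpX raises the gelation pressure of such discs by about 600 bar, so starting the gray at 200 bar would mislabel a wide stretch of mostly fluid membrane. He should plot acyl-chain intensity from the accompanying proton spectra against pressure and find the inflection of the S-shaped drop, expecting it at roughly 800 bar. The color should change at that measured pressure, with the two regions labeled "mostly fluid" and "mostly gel."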